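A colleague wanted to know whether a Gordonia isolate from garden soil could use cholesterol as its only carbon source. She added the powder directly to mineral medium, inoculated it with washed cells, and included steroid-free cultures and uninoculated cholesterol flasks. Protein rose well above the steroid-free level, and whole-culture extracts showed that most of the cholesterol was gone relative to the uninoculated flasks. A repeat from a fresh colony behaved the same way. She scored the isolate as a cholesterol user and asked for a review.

The isolate grew on the plain powder, which settles whether the cholesterol was adequately delivered. Powder alone becomes a concern when an actinobacterium gives a negative result on a poorly soluble steroid. In that event, the pair should be retested with methyl-β-cyclodextrin and separately with tyloxapol, since a strain may need one and gain nothing from the other. She has no negative to explain, and one reproducibly positive condition is sufficient.

The ordinary checks are also satisfied. Subtracting protein in the steroid-free cultures leaves clear net growth. The uninoculated flasks account for losses unrelated to the bacteria, and extracting everything means that cholesterol stuck to cells was not mistaken for cholesterol consumed. Growth and removal occurred together with no other organic substrate supplied.

Her conclusion stands, and adding carriers would not change the answer to her question. She should report that the isolate uses cholesterol as its sole carbon source, stating that it was supplied as powder in mineral medium.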